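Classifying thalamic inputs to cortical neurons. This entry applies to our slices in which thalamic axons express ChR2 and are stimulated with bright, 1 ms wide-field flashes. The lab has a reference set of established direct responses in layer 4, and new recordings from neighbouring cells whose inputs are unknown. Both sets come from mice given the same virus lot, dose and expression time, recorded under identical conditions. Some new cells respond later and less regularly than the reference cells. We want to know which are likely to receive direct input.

A late response can mislead when the test recordings use a reporter allele and the reference uses a virus. Reporter axons may take longer to fire, which delays even a direct connection while leaving its jitter low. Here both sets received the same virus in the same way, so that offset does not arise. Use the standard comparison with the existing reference.

1. Apply the usual recording quality criteria. Poor access slows and distorts currents, which makes their onsets hard to locate.
2. Measure latency from flash onset to current onset on every sweep, using the same criterion for both sets. Averaged traces conceal the variability you need.
3. Count failures separately, because a sweep without a response has no latency.
4. Plot latency against sweep number. Gradual drift inflates the standard deviation and can make a precise connection look irregular.
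5. Calculate each cell's mean latency and its jitter, which is the standard deviation of its latencies. Plot both alongside the reference cells, without any correction, because expression route and stimulation already match.
6. Classify cells with reference-like latency and low jitter as probably directly connected. Their timing fits a single synapse.
7. Classify cells with clearly longer latency and higher jitter as probably polysynaptic. An intervening neuron must integrate its input and fire, which adds both time and variability.
8. Vary the light power for doubtful cells, especially those with failures. A weak direct input stimulated near threshold can also be late and irregular, and should tighten as the light increases.
9. Where the conclusion is important, apply TTX and then add 4-AP. Direct light-evoked release usually returns, whereas responses that need an intervening spike do not.
10. Report latency, jitter and failure rate with each classification, since timing supports a conclusion about connectivity but does not prove it.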